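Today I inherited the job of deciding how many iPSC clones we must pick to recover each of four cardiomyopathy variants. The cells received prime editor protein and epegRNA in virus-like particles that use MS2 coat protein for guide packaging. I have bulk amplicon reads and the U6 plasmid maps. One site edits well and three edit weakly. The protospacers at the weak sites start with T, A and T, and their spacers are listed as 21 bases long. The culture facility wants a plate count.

The plate count depends on editing frequency, and I do not yet trust the three low values as our best. Those spacers appear to have a G prepended for U6. Particles provide a small amount of editor that soon disappears, and epegRNAs bind Cas9 relatively weakly. An overhanging G probably worsens loading and can cost around three- to fivefold in editing. Planning from these reads could mean picking several times too many colonies, so the spacers come first.

1. I will read off the 20 bases immediately upstream of each PAM. Any that start with G stay unchanged.
2. For the others, I will order the native 20-mer, even where it starts with T, and also G followed by positions 2–20.
3. I will check that the software, overhangs and vector do not slip another G in.
4. Where the disease model permits, I will include nearby silent changes to evade mismatch repair. Each scaffold gets one MS2 hairpin in stem-loop 2, since more can hurt. These features stay constant across spacer versions.
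5. I will produce and concentrate the new and extended versions side by side, then treat replicate wells across matched particle doses.
6. About three days later, I will sequence, divide correct indel-free reads by all aligned reads, and choose at subsaturating doses. The evidence covers only a few targets in culture, and starting bases may differ in transcription, so each site needs its own test.
7. If a site stays weak, I will transfect guide plasmid or editor plasmid separately, a day ahead of the particles. Rescue by guide alone points to guide shortage. I can check loading by RT-qPCR spanning the spacer and 3′ extension, normalized to particle number by capsid ELISA.

Then I will genotype a pilot set of clones to estimate p, the fraction with the desired genotype, because bulk reads count alleles. For a 95% chance of at least one, I need ln(0.05)/ln(1 − p) surviving clones, rounded up. That sets the plate count.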